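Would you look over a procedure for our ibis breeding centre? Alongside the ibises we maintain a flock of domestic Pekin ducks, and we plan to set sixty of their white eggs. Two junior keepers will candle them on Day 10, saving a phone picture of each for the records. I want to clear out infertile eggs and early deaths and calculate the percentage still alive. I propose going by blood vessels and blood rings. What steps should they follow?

Use vessels and blood rings, just as you propose.

That rule falls short when novices judge photographs of crested ibis eggs, where it leaves out a strong sign of life, the sharp edge of the air cell. One possible reason is that dark, spotted shells and limited image quality conceal blood. Another is that vessels stand out for only part of incubation. Your eggs are white domestic duck eggs on Day 10. Light passes readily through the shell, and a living embryo has a conspicuous network at that age, so neither difficulty applies. This is ordinary poultry candling.

1. Number the eggs in pencil when you set them, and prepare a sheet with one row for each.
2. On Day 10, darken the room and work with clean, dry hands. Take out a few eggs at a time so that the rest stay warm.
3. Hold the blunt end against the lamp and rotate the egg gently to see all sides.
4. Mark it as living when red vessels branch outward from a dark embryo. The keepers will often see the embryo move.
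5. Mark it as an early death when there is a ring or streak of blood in place of an organized network.
6. Mark it as clear when it glows throughout, with only a faint yolk shadow and no vessels. This category covers infertile eggs and those that stopped before visible development.
7. Take the record photograph, and put each living egg straight back on its tray.

For the percentage alive, divide the number of living eggs by the sixty set and multiply by 100. Give the counts of clears and early deaths beside it.

Have the keepers dispose of the clear and blood-ring eggs at that same session, and continue incubating the veined ones on your normal duck schedule.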